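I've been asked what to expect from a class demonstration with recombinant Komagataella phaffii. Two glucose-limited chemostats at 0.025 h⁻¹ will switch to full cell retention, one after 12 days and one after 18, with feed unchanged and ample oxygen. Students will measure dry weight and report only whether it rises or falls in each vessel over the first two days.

The unequal run-ups give me pause, since cells remember earlier conditions, much as crowded melanoma cultures go on to make poorer tumours. In this yeast, the longer chemostat phase can nearly double maintenance and reduce viability near zero growth. That would distort a comparison of plateaus.

To reverse my answer, though, upkeep would have to swallow the whole glucose supply. At the switch, most glucose goes to growth, and even doubled maintenance leaves plenty. The filter also keeps every cell, living or dead.

The vessels may well differ later, but the students only need the initial direction. I'll keep the schedule as it is, and expect dry weight to rise in both.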